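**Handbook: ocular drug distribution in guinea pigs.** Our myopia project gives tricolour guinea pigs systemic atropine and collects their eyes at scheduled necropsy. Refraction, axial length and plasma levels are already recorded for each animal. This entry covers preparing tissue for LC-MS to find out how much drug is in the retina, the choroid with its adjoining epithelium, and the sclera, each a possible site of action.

1. **Sample aqueous and vitreous before excising the eye.** This keeps the globe from collapsing and the fluids free of fixative.
2. **Fix briefly in 10% neutral buffered formalin at room temperature.** This matters most. Atropine binds melanin, and soft, fresh retina retains pigment specks that can hold more drug than the retina itself.
3. **Pilot the timing.** The rat conditions are 90 minutes in 2 mL and are unproven here. Use enough to cover the larger eye, and aim for firm tissue that is not brittle.
4. **Remove the anterior segment and vitreous, quarter the cup, and lift away the retina.** Reject heavily speckled portions because they read high. Peel off the dark layer next, noting that residual pigment can also inflate scleral values.
5. **Weigh, then extract with a solvent tested on drug-loaded melanin.** Neutral solvents can leave bound drug behind.
6. **Examine sections.** Absorbance overlooks carryover under roughly 1%.
7. **Measure retention in paired eyes.** Divide fixed by fresh concentration using all three layers together, since fresh layers part badly. This detects net loss but cannot detect migration between layers.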